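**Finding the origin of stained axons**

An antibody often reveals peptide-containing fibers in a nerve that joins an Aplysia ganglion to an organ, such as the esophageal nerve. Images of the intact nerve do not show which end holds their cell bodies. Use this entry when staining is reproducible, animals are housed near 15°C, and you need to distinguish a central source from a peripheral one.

1. Anesthetize the animal and ligate one nerve tightly with 6-0 silk. This separates each axon's far end from its cell body. Keep the opposite nerve as a reference.
2. Suture and glue the incision, then return the animal to its tank. The schedule assumes a living animal.
3. **Fix at 72 hours.** Expect little change on day one and erratic staining on day two. Estimates from fast transport can be about threefold too short, probably because the signal depends on axons breaking down.
4. Immunostain and **find the segment that is weaker than the reference**. Most cell bodies lie on the other side of the ligature from it. Do not require a bright band, since accumulation may be absent.
5. Treat uniform staining as inconclusive, and add a later interval for new peptides or nerves. The timing comes from sparse work on the esophageal nerve. Other temperatures, other species and isolated nerves need their own time series.
6. Verify with biocytin backfilling plus immunostaining, repeating it because small cells are easily missed.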